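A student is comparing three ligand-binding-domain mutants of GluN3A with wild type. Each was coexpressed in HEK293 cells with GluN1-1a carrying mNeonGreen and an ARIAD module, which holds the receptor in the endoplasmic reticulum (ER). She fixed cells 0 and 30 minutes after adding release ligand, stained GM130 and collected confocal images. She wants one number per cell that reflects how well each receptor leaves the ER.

Let G be the amount of receptor in the Golgi, J its rate of arrival, and k the rate constant for departure. Then dG/dt = J − kG. Starting from zero with roughly steady input, G(t) = (J/k)(1 − exp(−kt)).

Golgi signal therefore tracks export, provided G becomes large enough to see. Fast departure, little export or a bypass route would each prevent that. Any of these might explain why GluN1/GluN2A shows no detectable enrichment and needs surface staining at 60 minutes instead.

Her receptors contain GluN3A, however, and that combination does build up by 30 minutes. Ordinary colocalization applies.

Background-subtracted fluorescence scales with receptor concentration, so a ratio removes overall brightness:

R = mean mNeonGreen inside the GM130 mask / mean mNeonGreen in the rest of the cell.

She should compare each mutant's rise in average R from 0 to 30 minutes with that of wild type. Assuming similar k, a smaller rise means less export. Because Golgi enrichment varies between laboratories, she should first verify the rise in her wild-type images.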